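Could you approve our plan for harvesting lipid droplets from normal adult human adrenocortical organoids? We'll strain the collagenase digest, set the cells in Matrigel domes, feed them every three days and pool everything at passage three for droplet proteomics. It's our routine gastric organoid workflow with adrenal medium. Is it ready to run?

You're carrying a growth format from one tissue to another, so ask whether both make organoids by the same route. Gels favour stem cells that build by repeated division. Cells that depend on meeting one another are probably hindered by being held apart.

Your gastric cultures have those stem cells, but adult adrenal cultures depend on self-assembly. In domes they grow adherently and most are lost at passaging, so your pooled harvest would likely be far too small.

Change the plating before you book tissue. Grow them floating, without matrix, at about 30,000 cells per well in 24-well plates. Coat the wells first with 1.6% Pluronic F-127 for two hours at room temperature, then wash twice with PBS. Retain the aggregates when feeding. Keep your passage-three harvest, since expansion drops afterwards, and start more wells if you need more protein.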